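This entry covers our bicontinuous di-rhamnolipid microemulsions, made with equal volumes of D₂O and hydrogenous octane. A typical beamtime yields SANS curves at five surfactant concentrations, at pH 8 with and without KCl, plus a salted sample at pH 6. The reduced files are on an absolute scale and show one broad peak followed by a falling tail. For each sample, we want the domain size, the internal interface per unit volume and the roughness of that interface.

1. Fit the peak alone with the Teubner–Strey model. The period d and correlation length ξ are your safest results, although strong multiple scattering can shorten ξ.

2. Fix the incoherent background independently where possible, since a floating value can swallow excess signal. Subtract it and provisionally fit I = Kq⁻⁴exp(−q²t²), where t is the roughness.

3. Plot q⁴exp(q²t²)I against q. This is the deciding step, because the fit can look good while being wrong. It assumes one blurred step in scattering length density, whereas bulky hydrated headgroups probably form a third level whose extra scattering lowers t and raises S/V. Require a plateau beyond the peak. If a shoulder or rise survives plausible changes in background and t, the model has failed. Expect this especially without salt at pH 8, and never narrow the window to hide it.

4. Integrate Q = ∫q²I dq identically for all samples, since diffuseness corrections also shift the answer. Calculate S/V = πφ(1−φ)K/Q, where φ is the oil fraction of oil plus water, here 0.5.

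5. Compute a = (d/2)(S/V)/[φ(1−φ)]. Bicontinuous geometry predicts about 6–7, so 8 or more suggests inflation. A shoulder can make S/V roughly half again too large. Agreement with K/(2πΔρ²) is no safeguard, because both routes use K.

6. Plot log d against log S/V, expecting a slope of −1, and leave samples with pronounced shoulders out of the fit. Salted and pH 6 samples help diagnosis, but their areas differ and cannot stand in for others.

7. Report d and ξ throughout. With a plateau, label S/V and t as apparent, and do not read small t as sharpness. Otherwise, withhold t and omit S/V or flag it as probably too high. You may add the model-dependent estimate 14φ(1−φ)/d.

The headgroup explanation is untested, and the bias is inferred without independently measured areas. Use contrast variation before assigning the shoulder to a structure.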